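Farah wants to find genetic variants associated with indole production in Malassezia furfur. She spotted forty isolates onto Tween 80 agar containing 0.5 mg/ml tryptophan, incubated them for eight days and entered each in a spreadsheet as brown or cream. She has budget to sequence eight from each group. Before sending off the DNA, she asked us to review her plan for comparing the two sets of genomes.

Reclassify the isolates on peptone-free mDixon before sequencing anything. Per litre, use 36 g malt extract, 10 g ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar, with and without tryptophan. Retest those still cream on a glucose, salts and lipid base containing sulfate. Pigmentation responds to carbon and inorganic sulfur as well as nitrogen, so Tween 80 agar at Farah's dose can leave capable strains pale. How often is unknown, but her genome comparison could end up tracking response to that agar instead of indole capacity.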